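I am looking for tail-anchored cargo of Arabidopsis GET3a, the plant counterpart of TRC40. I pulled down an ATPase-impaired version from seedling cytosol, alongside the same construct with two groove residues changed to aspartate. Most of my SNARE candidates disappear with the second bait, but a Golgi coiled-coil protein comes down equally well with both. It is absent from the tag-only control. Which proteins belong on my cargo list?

Most people would keep the proteins that disappear and reject the Golgi protein. That assumes the aspartates destroyed the groove, but they may have changed its preference. The equivalent kind of human mutant, L190D/I193D, loses ordinary clients yet holds golgins with a histidine in the middle of the transmembrane segment.

Look for such a histidine in your protein. Then make a third bait with lysines at the same two positions, keeping the ATPase mutation. Pull down all three from ultracentrifuged cytosol without detergent or crosslinker. Divide each cargo band by its bait band and compare with the intact-groove trap.

If aspartates retain the protein and lysines lose it, keep it as a likely charge-sensitive groove binder. If both retain it, consider another binding mode, such as chaperoning. Your SNAREs already behave like ordinary groove clients.

The histidine clue comes from a few related human proteins, and the electrostatic explanation is unproven. Check it in your plant by replacing any central histidine and repeating the pull-down.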